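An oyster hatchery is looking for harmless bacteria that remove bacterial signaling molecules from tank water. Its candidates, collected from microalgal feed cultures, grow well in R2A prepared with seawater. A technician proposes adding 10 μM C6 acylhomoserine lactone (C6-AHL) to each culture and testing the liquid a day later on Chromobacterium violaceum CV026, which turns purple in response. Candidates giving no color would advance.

1. Why might every candidate advance?

Seawater R2A, like seawater casamino acids medium, can wipe out the color response with no bacteria present.

2. What should the technician change?

The technician should use R2A only for growth, spin down the cells, and remove all the liquid. Each pellet is then resuspended to its original volume in phosphate-buffered saline with 10 μM C6-AHL and shaken overnight at 30°C.

3. When is a colorless result worth pursuing?

It merits follow-up only when the same AHL solution, incubated without cells, turns CV026 distinctly purple.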